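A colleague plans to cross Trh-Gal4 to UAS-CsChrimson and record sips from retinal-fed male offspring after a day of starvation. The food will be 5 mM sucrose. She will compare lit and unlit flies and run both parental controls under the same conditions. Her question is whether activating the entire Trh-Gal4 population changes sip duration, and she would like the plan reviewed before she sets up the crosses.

The thing to look for in a serotonergic feeding experiment is a claim about location that the genetics cannot support. It arises when Trh-Gal4 is combined with the tsh flip-out and the result is credited to the ventral nerve cord. That intersection also labels a few lateral subesophageal and posterior lateral protocerebral brain neurons, so its effect belongs to the combined population until the groups are tested apart.

Her question concerns the entire Trh-Gal4 population, and that is the population she will activate. Brain and cord cells are both included in the claim, so neither can receive credit that belongs to the other. She has no need for regional blocking or extra imaging to separate them.

The controls suit the purpose. Unlit flies provide a baseline for the same genotype, and the parental controls reveal responses to the light itself. She should interleave the groups across arenas and sessions, and treat each fly as one observation.

The plan can go ahead as written, with any difference reported as an effect of activating Trh-Gal4 neurons.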